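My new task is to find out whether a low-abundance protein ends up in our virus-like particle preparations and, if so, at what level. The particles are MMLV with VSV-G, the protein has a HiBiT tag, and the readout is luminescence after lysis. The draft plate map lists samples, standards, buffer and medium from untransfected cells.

I need to add untagged particles, because particles alone can light up this assay and my planned blanks would never show it. I will make about three independent, identically processed untagged preparations, measure p30 throughout, and read everything together. Using buffer-subtracted values in the linear range, I will scale the untagged signal to my sample's particle input and subtract it. Only a remainder above three standard deviations of the scaled untagged preparations goes onto the standard curve. Anything smaller means I have not detected the protein above particle background.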